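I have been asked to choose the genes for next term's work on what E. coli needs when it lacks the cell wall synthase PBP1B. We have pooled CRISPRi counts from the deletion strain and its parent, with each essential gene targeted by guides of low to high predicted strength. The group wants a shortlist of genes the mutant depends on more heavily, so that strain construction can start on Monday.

Whatever I omit now will never get built. Area between the fitted knockdown curves could omit genes that are already very sensitive and become more so, because both strains bottom out under all but the weakest guides. So I will also calculate mutant minus parent fitted fitness at zero predicted strength, leaving that value free in each fit. My shortlist will be the union of genes whose 95% interval lies below zero on either score. Before we build strains for the additions, I will check that several weak guides agree.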